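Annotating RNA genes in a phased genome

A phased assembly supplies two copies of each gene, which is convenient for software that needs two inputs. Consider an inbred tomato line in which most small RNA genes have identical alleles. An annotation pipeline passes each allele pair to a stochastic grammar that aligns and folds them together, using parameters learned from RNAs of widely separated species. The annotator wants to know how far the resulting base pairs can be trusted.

Identical alleles offer no covariation, so one might expect ordinary single-sequence accuracy. The result can be worse. A grammar trained on diverged homologs apparently learns that conservation signals pairing, and identical alleles look conserved even in their loops. Expect extra pairs with no net gain in correct ones. Sensitivity (correct/reference pairs) holds steady, while positive predictive value (PPV, correct/predicted pairs) may drop five to ten points.

Replace the second allele with a homolog of about 55–80% identity, which can improve both measures substantially. Where none exists, fold one allele with the single-sequence grammar.

The evidence for this penalty is limited to one grammar and short RNAs, and its extension to nearly identical alleles is an extrapolation. To check a pipeline, train both grammars on the same structures. Fold RNAs of known structure alone, with an exact copy, and with a diverged homolog, scoring only the target. Divide sensitivity by PPV to obtain predicted pairs per reference pair. If the copy raises this ratio while sensitivity stays flat, the grammar is overcalling.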